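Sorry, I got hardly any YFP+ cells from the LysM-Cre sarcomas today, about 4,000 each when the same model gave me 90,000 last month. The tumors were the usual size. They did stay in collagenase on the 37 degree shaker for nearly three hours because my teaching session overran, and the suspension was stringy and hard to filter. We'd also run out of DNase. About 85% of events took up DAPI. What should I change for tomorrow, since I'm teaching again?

The three-hour digest almost certainly killed your cells. With 85% DAPI-positive events, the stringiness was DNA from dead cells, and without DNase it would have trapped many survivors on the filter. Damaged cells also leak YFP, so there's no reason to suspect the mice.

Tomorrow, let the tissue wait on ice while you teach.

1. Harvest after class if you can. Otherwise, keep the tumors whole in cold RPMI with 2 to 5% FBS, without enzyme. They tolerate a few hours well.
2. Borrow DNase I today and use about 0.1 mg/mL in the digest. It needs magnesium and calcium, so leave EDTA out at this stage. If you can't find any, a short digest should still work with a larger volume and an extra wash.
3. Mince to 1 to 2 mm and digest for 30 to 45 minutes at 37 degrees, using last month's collagenase concentration. Only start when you or a colleague can stop it on time, and stop even if some fragments remain.
4. Add plenty of cold PBS with 2% FBS and 2 mM EDTA. Pass through a wetted 70 micron strainer, rinse it well, and spin at 300 to 400 g for five minutes at 4 degrees.
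5. If it's still stringy, wash into EDTA-free medium with DNase for 5 to 10 minutes at room temperature instead of forcing it through the mesh.
6. Check an aliquot with trypan blue before going to the cytometer. I'd hope for around 70% viability or better, though necrotic tumors run lower.

If viability is still poor after a short digest, trim necrotic tissue more thoroughly and check the collagenase dilution and lot. Take a piece of spleen too, mashed without enzyme, as a reporter control. If its live CD11b-positive cells are yellow, the reporter and cytometer settings are fine.

I'd leave today's samples out of your analysis, since the survivors won't be representative.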